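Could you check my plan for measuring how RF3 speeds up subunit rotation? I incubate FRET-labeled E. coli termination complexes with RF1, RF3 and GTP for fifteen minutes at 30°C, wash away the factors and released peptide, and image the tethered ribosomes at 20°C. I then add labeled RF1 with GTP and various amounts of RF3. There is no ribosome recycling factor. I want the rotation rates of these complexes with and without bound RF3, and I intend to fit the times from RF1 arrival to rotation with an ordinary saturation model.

Your ordinary model is the right one. It would fall short if the ribosomes still carried peptidyl-tRNA when imaging began, because a first termination includes a slow activation step that can hold up rotation for about 30 s at 20°C. Yours have already terminated during the incubation, so every arrival you see is a rebinding to an activated ribosome. Go ahead as follows.

1. Hold the chamber at 20°C and record at 10 frames per second. Without RF3, mean waits may be roughly 12 to 35 s, so record for several minutes and aim for dye lifetimes near 300 s. Early bleaching would selectively remove the long waits.

2. Titrate RF3 from zero to saturation. At each concentration, find the mean time from RF1 arrival to rotation.

3. Fit those means to τ = (K + [RF3]) / (k0·K + k3·[RF3]). Here K is the RF3 dissociation constant, k0 is the rotation rate without RF3, and k3 is the rate with RF3 bound. No added delay term is needed.

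4. Inspect both ends of the curve. The zero point is 1/k0 and the plateau is 1/k3. For planning, expect k0 around 0.03 to 0.08 per second and k3 around 3 per second, though your complexes may differ.

5. Confirm k3 with labeled RF3 if you have it. Start the clock at the binding that leads to rotation, and ignore earlier unproductive visits. The mean should be close to your plateau of roughly a third of a second.

6. Check that RF1 leaves after rotation at about 0.8 to 1 per second.

Report the fitted values as rotation rates for RF1 rebinding to post-termination ribosomes. They answer your question as they stand.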